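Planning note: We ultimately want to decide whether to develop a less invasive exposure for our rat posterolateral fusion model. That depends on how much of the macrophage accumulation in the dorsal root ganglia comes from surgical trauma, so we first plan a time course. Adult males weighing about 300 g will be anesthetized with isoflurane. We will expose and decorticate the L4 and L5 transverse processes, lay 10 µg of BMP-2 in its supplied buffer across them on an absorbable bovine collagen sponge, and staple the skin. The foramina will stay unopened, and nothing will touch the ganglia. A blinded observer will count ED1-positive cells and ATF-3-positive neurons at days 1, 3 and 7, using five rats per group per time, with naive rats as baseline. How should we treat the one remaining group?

The customary choice is identical surgery with a buffer-soaked sponge. That isolates the effect of BMP-2, but the decision here depends on what surgery itself contributes.

A buffer-sponge rat differs from a naive rat in having both an operation and an implant of bovine collagen and buffer. If its ganglia accumulated macrophages, either could be responsible, and a less invasive exposure would leave the implant in place. The unopened foramina rule out direct handling of the ganglia, but soluble mediators can diffuse, and sensory neurons supplying the implant bed can respond to inflammation at their endings. A sponge effect is only a possibility, yet days 1 to 7 cover the early response to foreign material. ATF-3 would not settle the cause, because it marks neuronal stress or injury without identifying its source.

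Omitting the sponge means that BMP-2 cannot be separated from its carrier, but the decision does not require that distinction. Omitting decortication as well would isolate the exposure, although it would leave bone injury mixed with the implant effects and could understate the surgical trauma this first study is meant to measure. Anesthesia and stapling also differ from baseline, but both belong to the operation.

The remaining group should therefore receive the same anesthesia, L4 and L5 exposure, decortication and closure, with no sponge, buffer or BMP-2, using five rats at each time point. Counts approaching those of the BMP-2 group would justify exploring a gentler exposure, whereas counts near baseline would argue against it.

Some rise above baseline is expected, since dissection can injure branches of the dorsal rami. Confidence in this choice of group is high, though the size of that rise is uncertain. Retraction time and analgesia should be matched between the operated groups.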